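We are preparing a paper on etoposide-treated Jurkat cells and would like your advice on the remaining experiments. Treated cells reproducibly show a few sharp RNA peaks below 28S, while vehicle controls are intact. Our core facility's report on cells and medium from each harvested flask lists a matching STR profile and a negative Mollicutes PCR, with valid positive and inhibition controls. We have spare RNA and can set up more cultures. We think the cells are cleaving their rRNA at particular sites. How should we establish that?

You can pursue that hypothesis now. Discrete bands are misleading when they come from cultures carrying Mycoplasma, which can alter the diffuse degradation typical of chemotherapy. The Mollicutes PCR covers Mycoplasma, and it was run with proper controls on the very flasks you harvested. Your bands already occur in clean cells, so there is no reason to cure or replace the line.

First, establish where the fragments come from. Use the spare RNA for northern blots with probes against the two ends of 28S. Discrete products that hybridize and match the extra peaks in size would support preferred cleavage sites. Locate the new ends by primer extension, with vehicle RNA alongside to reveal natural stops.

Second, follow their appearance over several etoposide concentrations and harvest times. Prepare a vehicle control with every batch of extractions, so that you can distinguish a response to exposure from damage at the bench.

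Third, put a number on each trace. The RNA disruption index is abnormal area / (28S area + 18S area). Include any smear beneath the bands, hold the integration limits constant, and divide by the matched control's index. Do not expect exact agreement with published figures, which come from proprietary software.

Fourth, favour concentrations that leave RNA above about 5 ng/µL. Record any samples that are too far gone to score in the paper, since silently excluding them would remove the strongest responses.

Fifth, show that the cells die. Look for cell numbers falling below those at dosing, no recovery after washout, and a larger sub-G1 fraction. Do this at doses with a low index too, because cells can die with little disruption.

If these agree, report discrete 28S cleavage associated with cell death. Apoptosis can produce such fragments and is a sensible candidate to test next, but assigning a pathway or enzyme will require inhibitor or genetic experiments.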